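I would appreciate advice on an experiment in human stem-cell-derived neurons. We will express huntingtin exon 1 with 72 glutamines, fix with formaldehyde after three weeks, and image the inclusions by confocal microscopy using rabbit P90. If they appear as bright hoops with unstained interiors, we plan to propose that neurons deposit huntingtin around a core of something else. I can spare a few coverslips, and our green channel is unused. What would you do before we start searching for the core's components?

I would first find out whether huntingtin is in the core. In fixed HEK293T cells overexpressing this protein, P90 produces hoops, but the mouse antibody PHP9 fills them. It isn't established that neurons do likewise. If they do, your search would start from the false premise that huntingtin is absent.

Co-stain one coverslip, with neurons lacking the construct as a control. Start from the HEK293T conditions:

1. Use 3.7% formaldehyde for 10 minutes, and skip epitope retrieval.
2. Block for an hour with 5% donkey serum, 1% bovine serum albumin and 0.1% Triton X-100.
3. Leave overnight at 4 °C in PHP9 at 3–4 μg/ml plus P90 at 0.5 μg/ml. Retain P90 because, in HEK293T cells, PHP9 detects diffuse protein poorly and seems to skip some inclusions.
4. Wash and add green anti-mouse and spectrally separate anti-rabbit secondaries at 1:400 for 2 hours at room temperature.
5. Image both channels through the inclusion centers.

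A hoop filled by PHP9 has a core that contains huntingtin and admits at least one antibody, so report antibody-dependent staining. If both antibodies fill the inclusions, image with either. Two hoops or faint PHP9 tell you nothing firm about the core, so try another clone or epitope retrieval next.

The scientist wrote back, "What makes the two antibodies behave differently, and does your plan hang on that?"

The expert replied, "The cause is unknown. Rim and core might expose different binding sites, or a dilute or tightly binding antibody might be used up at the rim. The plan holds either way, since specific signal in the core shows huntingtin is there. To explore the cause later, use matched and higher concentrations and longer incubation. A hoop that fills points to antibody supply, while one that persists favors a hidden or missing site. For now, run the co-stain before starting your search."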